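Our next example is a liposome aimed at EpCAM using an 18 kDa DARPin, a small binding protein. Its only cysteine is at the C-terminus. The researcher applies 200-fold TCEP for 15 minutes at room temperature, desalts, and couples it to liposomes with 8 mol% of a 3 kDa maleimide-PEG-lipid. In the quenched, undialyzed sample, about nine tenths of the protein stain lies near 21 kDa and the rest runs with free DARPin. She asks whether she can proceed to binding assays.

Rejecting this batch as over-reduced would be a mistake, and would cost her a needless round of optimization. That worry belongs to proteins such as nanobodies, which contain an internal disulfide. In those, the same TCEP exposure can apparently open the buried bond, and a surface with 8% maleimide can capture three thiols instead of one. Shorter or colder reduction and about 4% maleimide are then sensible starting points.

But count the cysteines here. There is just one, so this protein has no internal disulfide to open. TCEP simply frees the terminal thiol, including any tied up in dimers, and each molecule offers a single thiol for coupling.

We can therefore read the gel in the ordinary way. The mass gain divided by the lipid mass is (21 − 18) / 3, which gives one anchor. Efficiency is conjugated protein over conjugated plus free, or roughly 90%. She should keep her recipe, dialyze away the uncoupled protein, and go on to EpCAM-positive and EpCAM-negative cells, with free DARPin as the competition control.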